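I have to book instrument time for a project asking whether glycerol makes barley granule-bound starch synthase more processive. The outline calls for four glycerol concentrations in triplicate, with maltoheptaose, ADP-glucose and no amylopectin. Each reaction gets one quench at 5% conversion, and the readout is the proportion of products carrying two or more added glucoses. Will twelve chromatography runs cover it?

Twelve would do if that proportion had only one meaning. But released products go back into the substrate pool, so a second addition can reflect either staying bound or being preferred next time. A treatment that alters the preference moves the readout without altering retention.

Maltoheptaose, at seven units, is especially exposed to this. The enzyme looks distributive on shorter chains, yet at eight it becomes nearly three times as active and apparently processive. Our baseline will already be inflated. Since the switch is unexplained, I can't predict how glycerol affects it, and a larger rate jump would be written up as greater processivity.

I'll book the plate reader first, for initial rates on three to ten units at equal, subsaturating molarity in each glycerol concentration. Each condition then gets its own distributive model. Against that, at equal glucose incorporation, I'll compare time courses on maltotriose and on the nine-unit acceptor, starting from a few percent conversion. At 1 mg/mL enzyme, 5 mM acceptor and 7.5 mM donor, I should allow roughly six hours and one hour respectively, perhaps longer in glycerol. Two acceptors, four conditions and six samples mean booking 48 runs before replication.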